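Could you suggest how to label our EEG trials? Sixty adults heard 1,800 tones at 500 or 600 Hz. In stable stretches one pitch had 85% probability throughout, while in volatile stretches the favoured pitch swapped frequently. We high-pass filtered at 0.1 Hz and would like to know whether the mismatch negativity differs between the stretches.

Randomly drawn tones produce many more short repetitions than long ones, so the customary five identical predecessors will leave only about 50–60 trials per tone type and phase. With residual drift, you could see a convincing mismatch yet miss its smaller modulation.

Prespecify two predecessors instead. In both phases, count every change after at least two identical tones as a deviant, and take third tones of runs as standards. Expect nearly 30% less measurement error. Two is not a proven optimum, so report five as a sensitivity analysis, comparing effect sizes and intervals.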